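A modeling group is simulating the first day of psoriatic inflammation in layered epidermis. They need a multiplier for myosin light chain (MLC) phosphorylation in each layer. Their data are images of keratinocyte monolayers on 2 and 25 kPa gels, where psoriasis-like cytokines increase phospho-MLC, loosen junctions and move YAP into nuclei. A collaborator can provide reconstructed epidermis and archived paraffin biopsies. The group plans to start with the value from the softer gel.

Measure the multiplier in stratified tissue first, because the gel value probably lies on the wrong side of one.

**Question 1. What should that measurement show, and why?**

It should show a decline by 24 hours. Monolayers respond with an increase across roughly 0.5–50 kPa, so choosing the softer gel solves nothing. Begin with untreated epidermis, where phospho-Ser19 MLC is typically cytoplasmic and mostly basal, while phospho-Thr18/Ser19 MLC rims spinous and granular cells. Then consider what treatment does there. It weakens junctions and hinders differentiation, which may explain why the signals fade and the rims fragment.

**Question 2. How should the group obtain and verify the numbers?**

For each phosphorylated form, they should divide the treated background-subtracted mean by its control counterpart, first for the whole epidermis and then by layer. Independent cultures are essential, since there is no accepted fold change and the direction rests largely on one immortalized line. CCL20 induction and a phospho-MLC increase in monolayers treated alongside will rule out inactive cytokines. Staining E-cadherin, β-catenin and keratin 10, including at 48 hours, will check junctions and differentiation, whereas junctional RNA may not move. The biopsies should inform only the pattern, because handling alters phosphoprotein intensity.

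**Question 3. Can the simulation use rising myosin phosphorylation to drive junction loss and YAP entry?**

It should not, because both also occur where phosphorylation falls. YAP needs a separate input, calculated as mean nuclear over adjacent cytoplasmic intensity with background removed. Inhibitors help test the links. Blebbistatin and Y-27632 reduce motor activity yet disrupt junctions and promote nuclear YAP in monolayers. KD025, a ROCK2 inhibitor used at 20 μM, protects inflamed tissue junctions and curbs nuclear YAP with little effect on diphosphorylated MLC, although other targets may contribute. Converting any of these multipliers into tension would require mechanical measurements.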